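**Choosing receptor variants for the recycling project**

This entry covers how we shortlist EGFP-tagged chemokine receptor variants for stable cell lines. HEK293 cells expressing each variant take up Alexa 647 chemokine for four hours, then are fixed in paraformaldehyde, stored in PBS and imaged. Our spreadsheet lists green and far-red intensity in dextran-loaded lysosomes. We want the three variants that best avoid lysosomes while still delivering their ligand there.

1. Before ranking, permeabilize fixed duplicates in neutral PBS containing 0.25 mg/mL saponin for 20 minutes at room temperature. Lysosomal EGFP can stay dark despite fixation and PBS storage, making delivered variants resemble recyclers.
2. Image treated and untreated dishes identically in neutral buffer, comparing background-subtracted green within fixable-dextran compartments. This check matters because evidence for unmasking is limited, and residual acidity is an unproven explanation.
3. Shortlist from the treated dishes, since emerging green reveals delivery. Check variants that remain dark with receptor antibody and lysosomal protease inhibitors, because digested EGFP cannot recover.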